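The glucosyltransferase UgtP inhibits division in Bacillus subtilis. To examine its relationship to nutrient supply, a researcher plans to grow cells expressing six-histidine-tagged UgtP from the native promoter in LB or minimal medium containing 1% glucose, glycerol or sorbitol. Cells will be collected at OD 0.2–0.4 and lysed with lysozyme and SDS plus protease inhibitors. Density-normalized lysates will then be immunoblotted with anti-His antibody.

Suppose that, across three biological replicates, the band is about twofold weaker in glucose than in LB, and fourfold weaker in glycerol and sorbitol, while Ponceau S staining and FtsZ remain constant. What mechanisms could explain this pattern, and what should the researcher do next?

Cell size and lysis efficiency can vary with medium, but a twofold to fourfold recovery error should also appear in Ponceau staining and FtsZ. Their constancy supports a specific decrease, and SDS should recover UgtP regardless of its localization or oligomeric state.

The His tag could alter stability, but a uniform effect would largely cancel between media. To create this pattern, six histidines would have to confer substantial turnover or nutrient sensitivity that the native protein lacks. That is possible but unlikely, and it need not delay the follow-up.

The reasonable reading is that UgtP abundance falls with poorer nutrient supply. The cause could be reduced transcription, less stable mRNA, reduced translation or greater loss through proteolysis. Dilution alone runs the wrong way, since slower growth would concentrate a stable protein made at a constant rate. However, slower growth also gives an unchanged protease activity more time to act per generation. The similar glycerol and sorbitol values suggest a response to growth rate or a shared metabolic signal, perhaps the substrate UDP-glucose, whose binding could protect UgtP.

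The next step is to separate synthesis from degradation in the same four media. The researcher should measure ugtP mRNA by RT-qPCR, compare transcriptional and translational reporters, and follow UgtP decay after blocking translation, recording doubling times alongside. Lower mRNA or reporter output would implicate synthesis. Similar output with faster decay in minimal medium would implicate regulated proteolysis, which should then be tested for rescue in a clpP mutant, followed by clpC, clpE and clpX mutants, singly and in combination.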